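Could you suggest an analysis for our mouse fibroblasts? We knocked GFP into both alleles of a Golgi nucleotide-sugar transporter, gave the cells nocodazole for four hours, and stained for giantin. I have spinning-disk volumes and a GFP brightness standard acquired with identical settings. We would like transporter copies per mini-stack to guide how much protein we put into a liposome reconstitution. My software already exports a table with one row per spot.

Add a column for the number of stacks in each spot, since nocodazole can leave two attached. In human endothelial cells, roughly half the spots may be doubles, which would put a simple row average 50% too high. Findings elsewhere are mixed, so test this in your fibroblasts. A four-hour treatment does not guarantee singles.

1. Determine the length l of one fibroblast stack, ideally from electron micrographs after the same treatment. The endothelial figure of 0.6 μm is only a first guess.
2. Draw masks on deconvolved giantin images without splitting touching pairs. Export the long axis L, taking care with bent shapes.
3. Fill the new column with n = max(1, round(L/l)). Look at anything above two for crowding or unfinished dispersal.
4. Convert background-corrected GFP to copies. Within each cell, divide summed copies by summed n, and use that for your liposomes.
5. Compare this with the average for rows where n is one. If they disagree, suspect misclassification or different composition, and keep the classes separate.

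State your observed share of doubles, and look for side-by-side stacks in the micrographs.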